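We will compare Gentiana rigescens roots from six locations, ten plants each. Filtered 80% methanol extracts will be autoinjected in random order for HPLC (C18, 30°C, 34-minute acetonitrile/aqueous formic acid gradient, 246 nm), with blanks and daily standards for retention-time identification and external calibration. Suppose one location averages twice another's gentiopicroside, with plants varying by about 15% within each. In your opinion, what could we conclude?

Reversed-phase HPLC with UV detection and external standards is best established for pure compounds and simple pharmaceutical preparations. It relies on the analyte dissolving reproducibly, surviving until injection and dominating the absorbance at its retention time. The question is whether gentian root extracts share those properties.

Peak identity is the first consideration, because roots also contain loganic acid, swertiamarin and sweroside, and retention time alone cannot exclude an overlap. To create a twofold difference, however, an interfering compound would have to contribute as much signal as gentiopicroside itself, and do so mainly at one location. Gentiopicroside is normally by far the dominant iridoid in these roots, commonly at a few percent of dry weight, and it absorbs well at 246 nm. A 34-minute gradient can ordinarily separate its relatives, so any remaining overlap should be minor.

Recovery and stability are the second consideration. This polar glycoside dissolves readily in 80% methanol, which also suppresses the glucosidases that could degrade it. All samples are the same organ of the same species, so losses should be similar and largely cancel, while random injection order prevents drift or waiting time from tracking location. Nothing here suggests a bias approaching twofold.

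The difference is also large relative to the scatter. With 15% variation and ten plants, each mean has a standard error of about 5%, giving a rough 95% interval of 1.7 to 2.3 for the ratio. It would comfortably survive correction for the fifteen possible pairwise comparisons.

The supported conclusion is that roots sampled at the one location really contain about twice the gentiopicroside concentration of those at the other. The comparison does not identify whether genotype, age, soil or climate is responsible, nor does it establish the ranking of the other four locations.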